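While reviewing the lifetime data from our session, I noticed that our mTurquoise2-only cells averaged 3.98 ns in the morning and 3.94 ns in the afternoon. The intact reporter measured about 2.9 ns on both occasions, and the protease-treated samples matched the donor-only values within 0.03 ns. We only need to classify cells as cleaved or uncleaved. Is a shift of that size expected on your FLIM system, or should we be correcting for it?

A shift of 0.04 ns is about 1%, which is within ordinary FLIM variation, and you don't need to correct for it. Small changes in sample temperature or instrument timing can produce that much, and both values are right for mTurquoise2, at about 4.0 ns.

Your cleaved and intact populations are roughly 1 ns apart, about 25 times the drift. I would use a single threshold near 3.45 ns for both sets and check that it separates the per-cell control histograms. Partly cleaved cells will fall in between, so decide beforehand how to count them.

Keep including a donor-only dish each session, and look into it only if that value moves by more than about 0.1 ns.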